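Dear student,

Read a sea urchin experiment too quickly and you might decide that skeleton-forming genes don't need β-catenin, since they turn on even when its production is blocked soon after fertilization. In fact, the little already made suffices, and an earlier block silences them. Any undemanding outcome can make a needed ingredient look optional, which brings me to your plan.

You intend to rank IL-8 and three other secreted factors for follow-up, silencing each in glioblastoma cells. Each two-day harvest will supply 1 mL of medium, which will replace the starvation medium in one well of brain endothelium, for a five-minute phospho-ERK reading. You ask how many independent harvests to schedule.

That number depends on effect size, and your single strong dose could shrink every effect towards zero, since a response with input to spare ignores losses. Leftover ligand could act like that early β-catenin. You would then be ranking noise, however many harvests you made.

Neat tumour medium can hide efficient silencing, probably because residual and redundant factors saturate ERK. Your fix lies in dose rather than timing, so schedule a titration first. Take control medium from neat to 1:100 or beyond, and fix a just-submaximal dilution, trying around 1:20 for IL-8. Pilot control and knockdown media at that same dilution, and calculate your replicates from the differences and scatter there.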